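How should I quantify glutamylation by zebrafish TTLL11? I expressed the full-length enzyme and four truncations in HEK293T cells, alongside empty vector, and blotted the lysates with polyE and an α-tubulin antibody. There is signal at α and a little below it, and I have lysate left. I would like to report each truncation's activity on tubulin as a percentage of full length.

Best answer: Find β-tubulin with its own antibody before measuring anything. In these cells, TTLL11 can glutamylate an unidentified protein that runs between α and β, and that band persists when microtubule binding is impaired. If you take the first band below α, a defective truncation could look active. Subtracting empty vector won't help, because the transfected enzyme makes the extra signal.

Rerun your lysates within the linear loading range on a 10% gel (74:1 acrylamide:bis, pH 9), using a tubulin-separating SDS such as Sigma L5750. Detect polyE in one channel and both tubulins in another. Box α, β and anything between them separately. Use β, since the mostly tyrosinated α is a poor substrate here.

Calculate R = β polyE/total tubulin, then report 100 × (R_truncation − R_empty)/(R_full-length − R_empty) at similar enzyme expression.

The middle band is known only from qualitative overexpression blots, so check the pattern for your fish enzyme. Human TTLL11 I594W makes a useful reference lane, as it should lose tubulin signal while keeping that band.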